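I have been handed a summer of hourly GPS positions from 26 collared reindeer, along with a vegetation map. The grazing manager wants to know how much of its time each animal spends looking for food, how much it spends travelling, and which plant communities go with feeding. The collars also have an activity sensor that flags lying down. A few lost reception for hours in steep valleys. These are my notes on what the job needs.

Above all, I must fit two hidden Markov models, each pooled across the herd, and compare them before I believe any budget. One gets search and transit. The other gets focused search, broad search and transit. A reindeer might graze tightly in a meadow and then meander around its edges, and with only one search state, part of that meandering becomes travel. Habitual meanderers would look like poor foragers. The loss could be negligible for one animal and large for another, so I cannot apply a flat correction. Separate fits would still allow each animal one search scale, and would make their states harder to compare.

My working order is as follows.

1. I will fix lying periods and poorly located periods as two known states, outside the movement states.
2. I will give both models gamma step lengths and zero-mean wrapped Cauchy turns, run each from about 25 plausible random starts, and retain the best likelihood.
3. I will name the three states focused, broad and transit as steps lengthen and headings steady.
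4. I will plot the distributions and map both decodings, watching for heavy overlap and winding paths called transit. The third state stays if it leaves transit fast and directed, and goes if it has no coherent pattern. BIC tends to reward extra states, so it only advises.
5. I will check in the transition matrix whether focused search is mostly entered and left through broad search.
6. I will tabulate focused, broad and total search per reindeer, and see which differences hold under both models.

If three states stand, the vegetation question needs two logistic mixed models with a random intercept per animal: search against transit, then focused against broad. Multiplying gives P(focused) = P(search) × P(focused | search).

Broad search might include unhurried travel, so I will write "putative foraging" unless we can confirm grazing with video or accelerometers.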